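Whenever detection involves an additional hurdle, some true positives fall at it.

**Bacterial escape.** Bacteria kept dependent on a supplied wall component occasionally evolve independence. To be counted, they must also form colonies. Ordinary agar can reveal fewer than a protective medium does, probably because weak-walled cells burst, so containment looks better than it is.

**Protein location.** When autophagy is blocked in roots, some proteins appear to leave membranes, although separating out the membranes shows they are still there. To be seen, they must also gather into bright spots, and they are possibly too scattered.

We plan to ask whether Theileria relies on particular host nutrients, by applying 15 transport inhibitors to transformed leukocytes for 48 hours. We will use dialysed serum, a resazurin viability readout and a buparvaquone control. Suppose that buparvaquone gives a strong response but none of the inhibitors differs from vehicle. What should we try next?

**Work it through.** The question concerns one partner, while the signal comes from the other. A change that fails to pass between them goes unrecorded.

| Case | Event sought | Additional hurdle | Mistaken verdict |
|---|---|---|---|
| Bacteria | Escape | Colony growth | Well contained |
| Roots | Membrane binding | Visible clustering | Not recruited |
| Theileria | Parasite loss | Host inhibition | Nutrient not needed |

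The cases share a logic rather than a mechanism. Gentler agar helps recover bacteria, but here the fix resembles isolating the membranes: measure the event itself.

**What to know.** Theileria load can drop about as much as under buparvaquone while host cells grow normally for days, possibly maintained by the parasites that remain. Switching to growth curves would keep the same blind spot, and antiparasitic activity is so far undetermined.

**What to do.** Repeat the same doses with vehicle and 50 ng/mL buparvaquone. Stain with DAPI and for H3K18me1, and count parasite nuclei in at least 50 cells per condition across three experiments. Follow up every inhibitor that clearly lowers nuclei per cell, however healthy the culture looks.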